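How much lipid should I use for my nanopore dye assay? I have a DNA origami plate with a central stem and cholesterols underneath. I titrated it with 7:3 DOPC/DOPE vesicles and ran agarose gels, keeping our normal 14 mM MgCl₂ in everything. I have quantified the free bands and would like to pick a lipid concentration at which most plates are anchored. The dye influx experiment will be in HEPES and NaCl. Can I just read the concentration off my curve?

That curve could lead you to use too little lipid. Magnesium forms bridges between DNA and these headgroups, so your gel may count attachment that will vanish in the dye buffer. Spiking the incubation with NaCl is unreliable: once loaded, the sample loses sodium and meets magnesium from the tank. Take magnesium out of every stage and let concentrated sodium stabilize the plates.

1. Prerinse a 100 kDa centrifugal filter. Wash the origami five times with 400 µL of 50 mM HEPES, 500 mM NaCl, pH 7.6, spinning about two minutes at 1,500 × g each time. Merely diluting can leave millimolar magnesium.
2. Check folding by AFM or electron microscopy. If the plates deteriorate, try more NaCl, then the minimum magnesium that preserves them, repeating the anchor-free control after each change.
3. Make fresh vesicles in the wash buffer.
4. Combine 2–5 nM origami with 0, 10, 25, 50, 250 and 500 µM lipid. Also set up anchor-free plates at 0 and 500 µM. Start with an hour at room temperature, and go longer if binding is still rising.
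5. Use magnesium-free 0.5× TAE for both the 1.5% agarose and the tank. Run for 90 minutes at about 65 V in an ice-water bath.
6. Divide each free-band intensity by the no-lipid intensity and subtract the ratio from one to get the fraction bound.

Support for this protocol is qualitative, mainly from single-layer origami, and other groups have had mixed outcomes. Accept your curve only if anchor-free plates do not shift at 500 µM while anchored plates give a clean band that shifts progressively. To gauge the artifact, rerun that control with 10 mM MgCl₂ in sample, gel and tank.

Then choose a concentration near the new plateau, ideally matching the salt in both assays. The gel establishes association, and your dye experiment will test insertion.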